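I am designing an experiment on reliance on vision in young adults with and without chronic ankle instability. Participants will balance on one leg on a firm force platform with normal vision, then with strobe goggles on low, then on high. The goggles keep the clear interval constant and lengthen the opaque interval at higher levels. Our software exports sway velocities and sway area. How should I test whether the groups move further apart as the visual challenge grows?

Your high setting may be no harder than your low one. It blocks more vision but also flickers more slowly, so a dose trend could miss the group difference you want.

1. Describe each setting with two numbers. With durations in seconds, occluded fraction is opaque / (clear + opaque), and frequency is 1 / (clear + opaque). Enter setting into your model as a category.

2. Predict a plateau. In healthy adults on firm ground, expect velocity to rise by roughly half at about 50% occlusion, with little further change at a slower setting near 80%. With ankle instability, expect an equal or smaller rise at the slower setting, so the groups may separate best at the faster one. Evidence for that reversal is thin. Fast flicker might be destabilizing, or people might abandon vision only once it is clearly unreliable, but both explanations are untested.

3. Pilot several settings alongside eyes-open and eyes-closed trials if you need graded difficulty. To separate the causes, vary frequency and occlusion independently, or dim the lenses without flicker.

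4. Counterbalance the order. If low always comes first, practice could make high look easier.

5. Prespecify total or mediolateral velocity, since area and anteroposterior velocity may be less likely to show the pattern. Compute 100 × (condition − baseline) / baseline for each person. Test the group-by-setting interaction two-sided before pooling settings, because the gap could narrow or widen.

6. Confirm that difficulty rose within each group before using the labels low and high. Examine raw velocities, order effects and failed trials, because repeated attempts give impaired participants extra practice and fatigue.

Do not carry these predictions over to milder occlusion, dynamic tasks or other populations. Softer foam is a more dependable way to grade difficulty, but if you add it, test every setting on every surface so that you can isolate the contribution of vision.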